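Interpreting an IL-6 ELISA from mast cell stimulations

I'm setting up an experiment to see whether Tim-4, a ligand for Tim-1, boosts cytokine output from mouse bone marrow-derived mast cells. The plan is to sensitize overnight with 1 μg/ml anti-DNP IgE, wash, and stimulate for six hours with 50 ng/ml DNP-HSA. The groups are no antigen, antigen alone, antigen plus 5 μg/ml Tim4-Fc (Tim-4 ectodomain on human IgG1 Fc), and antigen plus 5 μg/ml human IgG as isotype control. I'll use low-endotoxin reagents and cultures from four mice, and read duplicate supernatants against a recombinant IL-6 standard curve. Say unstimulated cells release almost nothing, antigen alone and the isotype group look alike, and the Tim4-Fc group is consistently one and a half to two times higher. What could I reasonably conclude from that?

My first thought is that an isotype control works best when the Fc portion behaves identically in both reagents, ideally on cells that ignore it. Mast cells carry Fcγ receptors that can bind human IgG1, so I need to ask whether the tag could explain the increase. These are low-affinity receptors, and 5 μg/ml is only a few tens of nanomolar, so soluble protein should engage them weakly. The IgG group matching antigen alone supports that.

The match could be imperfect if Tim4-Fc is aggregated or becomes clustered on the cell surface. To produce this result, though, it would need to drive substantial activating signalling, whereas conventionally cultured marrow-derived mast cells predominantly display inhibitory FcγRIIB. I would expect Fc engagement to do little or to dampen the response, so it is an unlikely source of a consistent rise.

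I also wonder whether Tim-4 has only one partner here. It binds phosphatidylserine, which activated mast cells expose. That leaves the effect of Tim-4 intact, but means these groups cannot identify the receptor responsible.

I would conclude that Tim4-Fc increases IL-6 release from IgE- and antigen-stimulated mast cells by about one and a half to two times, most likely through its Tim-4 portion. That is consistent with Tim-1 costimulation. To claim Tim-1 dependence, I would use Tim-1 blockade or deficient cells, and to distinguish true costimulation from an additive effect, I would include Tim4-Fc without antigen.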